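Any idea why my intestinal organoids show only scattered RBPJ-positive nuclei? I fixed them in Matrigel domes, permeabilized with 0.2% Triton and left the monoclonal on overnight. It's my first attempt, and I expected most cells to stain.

My best bet is that the antibody isn't reaching most nuclei, since Matrigel slows its entry and 0.2% Triton is mild for whole organoids. Your expectation is right: RBPJ is present in most cells whether or not Notch is active.

Next time, release the organoids in ice-cold cell recovery solution for 30 to 60 minutes, then fix in 4% PFA for 20 to 30 minutes at room temperature. Permeabilize in 0.5% Triton for an hour and block in 5% serum with 0.2% Triton. Try the primary at 1:100 and 1:400 for 48 hours at 4°C with rocking, then the secondary overnight, with three hour-long washes after each. Coat tips and tubes with 1% BSA, because freed organoids stick to plastic.

The next possibility is that fixation has masked the epitope, especially if you fixed for hours. Heating some of the fixed organoids in pH 6 citrate at 95°C for 15 to 20 minutes will test that. The clone may also be poor for immunofluorescence, so check that it has been validated beyond western blots. If it is rat T6709, staining can track Notch activation rather than total RBPJ, which could leave only some nuclei positive. That may not hold in organoids, so check it alongside a total-RBPJ antibody such as rabbit D10A4.

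The quickest way to separate these is to stain a parallel sample with a reliable nuclear antibody, such as histone H3 or lamin B1. If that is also patchy, or strongest near the dome's edge, access is the problem. If it is uniform, concentrate on retrieval and the clone. DAPI can't tell you this because it penetrates far more easily than antibodies do.

Have another look at your existing positives, too. Dead cells in the lumen and granules in Paneth and goblet cells can give bright, scattered signal, so confirm that yours lies within intact nuclei in single confocal planes and disappears without primary.

If whole mounts stay patchy, set the organoids in agarose, process them to paraffin and stain sections with rabbit clone D10A4 after heat retrieval. That removes the penetration problem and lets you run normal intestine alongside as a positive control.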